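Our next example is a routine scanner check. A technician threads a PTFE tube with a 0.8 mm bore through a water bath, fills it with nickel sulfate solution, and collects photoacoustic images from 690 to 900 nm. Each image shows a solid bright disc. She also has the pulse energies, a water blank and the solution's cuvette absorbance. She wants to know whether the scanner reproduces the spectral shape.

Your first instinct is to average over the tube and compare with the cuvette, and here that is correct. You would hesitate with indocyanine green in water, which clings to PTFE and seemingly aggregates, creating a ring and a redder spectrum. But her tube holds nickel sulfate, a stable salt that stays dissolved, as the solid disc suggests. So divide the sample and blank means by their pulse energies, subtract the blank, and overlay the result on the absorbance, with both peaks scaled to one. If they agree, the scanner passes.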